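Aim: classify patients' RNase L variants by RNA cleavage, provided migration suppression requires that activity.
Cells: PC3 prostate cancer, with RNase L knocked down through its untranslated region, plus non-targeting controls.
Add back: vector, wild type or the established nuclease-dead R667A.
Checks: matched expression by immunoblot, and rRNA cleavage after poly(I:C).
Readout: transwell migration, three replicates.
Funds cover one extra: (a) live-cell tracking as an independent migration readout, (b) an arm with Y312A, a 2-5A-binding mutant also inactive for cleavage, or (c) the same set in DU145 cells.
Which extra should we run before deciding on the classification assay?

Suppose knockdown raises migration, wild type brings it back down, and R667A doesn't. What else could produce that? An off-target effect of the knockdown is answered by the wild-type rescue, and an unstable mutant by the immunoblot. Active RNase L could slow growth or kill cells, leaving fewer to cross the membrane, and tracking would separate that from motility. But poly(I:C) belongs to your cleavage check, and matched expression in unstimulated cells over a short assay makes this a modest risk.

Now suppose R667A suppresses migration as well as wild type does. Residual cleavage should show in your rRNA check, so you would reasonably conclude that cutting RNA is dispensable and drop the assay. R667A still binds 2-5A and dimerizes, though, and knockdown leaves some endogenous protein. Could mixed dimers restore activity? A catalytically dead partner is more likely to inhibit the remainder, and substantial restoration would again appear as rRNA cleavage.

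Would Y312A change either decision? If both mutants fail, it agrees with R667A but says less, because it loses binding and activation along with cleavage. If R667A rescues and Y312A fails, you have an interesting hint that 2-5A binding matters, but cleavage is still the wrong classifier. The outcome that matters is R667A failing while Y312A rescues. Then a protein that cannot cleave in your assay suppresses migration anyway, and R667A failed for some other reason, perhaps a disturbed interaction or conformation. Neither matched expression nor absent cleavage would reveal that, and with R667A alone it would look exactly like the result you expect. You would go on to call patients' binding-defective variants deficient in migration suppression when they might be perfectly competent.

Tracking would faithfully reproduce that misleading result, and DU145 probably would too, since both still rest on the same single substitution. Only a second way of losing cleavage tests it, and your patients' variants will lose cleavage in several ways.

Run (b), the Y312A arm. Provided wild type rescues, adopt the cleavage assay if both mutants fail to suppress migration. If either suppresses it while inactive for cleavage, don't classify by cleavage.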